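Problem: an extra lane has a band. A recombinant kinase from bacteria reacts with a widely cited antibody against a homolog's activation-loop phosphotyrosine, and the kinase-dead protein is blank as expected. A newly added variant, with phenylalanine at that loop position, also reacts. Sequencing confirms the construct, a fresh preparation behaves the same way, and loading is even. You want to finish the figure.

Treat the antibody as not site-specific for this protein, whatever its citations or epitope match. It probably recognizes other autophosphorylated tyrosines, all of which are unmodified in the kinase-dead control.

Keep the variant in the figure, name the antibody and label the signal "tyrosine autophosphorylation." The loop may still be phosphorylated, but its contribution is unknown. Subtracting lanes cannot recover it, because the substitution may affect activity. To identify the residue, use tandem mass spectrometry or find an antibody that detects wild type but misses the variant while a general phosphotyrosine antibody detects both.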